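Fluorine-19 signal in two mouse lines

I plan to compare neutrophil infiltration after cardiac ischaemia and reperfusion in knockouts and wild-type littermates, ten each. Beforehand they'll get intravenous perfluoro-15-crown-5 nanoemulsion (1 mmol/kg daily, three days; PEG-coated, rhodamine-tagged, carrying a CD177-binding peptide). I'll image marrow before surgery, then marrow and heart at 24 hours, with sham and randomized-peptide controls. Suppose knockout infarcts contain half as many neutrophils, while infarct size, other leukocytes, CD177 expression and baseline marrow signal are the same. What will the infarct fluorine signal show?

Let's write the infarct signal as neutrophil number times fluorine per neutrophil, plus fluorine held anywhere else. Now we imagine getting the wrong ratio despite clean controls, and ask which term could have done it.

The first candidate is the load per cell. We label before surgery, so the signal depends on marrow neutrophils carrying their droplets into the heart. If knockouts recruited a differently labelled population, total marrow signal might not reveal it. But to hide a halving, each arriving knockout cell would need twice the fluorine. With equal CD177, equal baseline marrow signal and three days of loading, we have no reason to expect that. The first day's response draws largely on cells already formed, and unlabelled newcomers would reduce both signals proportionally unless the lines differed markedly in their supply.

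The second candidate is fluorine outside neutrophils. Remaining free droplets could leak into the infarct or be taken up by monocytes. Equal infarct size and equal numbers of other leukocytes make this a similar addition in both lines, which pulls the ratio towards one. If it were a fifth of the wild-type signal, we would read 0.6 instead of 0.5. It would have to dominate to conceal the difference, and the randomized-peptide animals would show that. Transfer from dying neutrophils to macrophages escapes that control, but that fluorine still arrived in neutrophils, and at 24 hours it should mostly remain in the infarct.

So we should see about half the wild-type fluorine signal in knockout infarcts, perhaps slightly more before background subtraction. Shams should show little myocardial signal, and randomized-peptide infarcts should be well below targeted ones. We can compare signal integrated over the infarct as a relative measure of recruitment, and use rhodamine flow cytometry on the harvested hearts to confirm similar loading per cell.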